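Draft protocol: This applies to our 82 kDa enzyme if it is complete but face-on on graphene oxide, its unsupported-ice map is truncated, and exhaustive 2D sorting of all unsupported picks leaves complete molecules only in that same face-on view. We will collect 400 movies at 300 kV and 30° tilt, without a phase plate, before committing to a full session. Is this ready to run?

Comments: Moving on from an incomplete average can be premature, because the bulk of a population can obscure a useful few. Intact particles overlooked in unsupported ice sometimes provide the missing angles without tilting. They must, however, face a different way, and yours would only duplicate the supported view. Tilting is therefore the appropriate next test. It reduces signal and isn't assured of success, but can improve maps at this mass. Proceed as drafted.

1. Collect the trial at 30°.
2. Look for new views with clear secondary structure.
3. Book the full session if the map and its directional resolution improve.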